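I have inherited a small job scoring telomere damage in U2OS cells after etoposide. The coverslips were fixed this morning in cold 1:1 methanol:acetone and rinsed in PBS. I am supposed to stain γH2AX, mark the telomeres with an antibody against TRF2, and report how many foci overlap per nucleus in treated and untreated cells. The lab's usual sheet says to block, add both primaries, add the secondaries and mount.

Do I need to change the order? That matters when methanol:acetic acid, as used for Cas9-based FISH, would extract histones before antibodies bind. My fixative contains acetone, which is not an acid, and nothing later introduces one. I will follow the sheet: block in 1% BSA, apply primaries overnight at 4°C, wash, apply secondaries for an hour, wash and mount. Single-stain controls will reveal bleed-through. Staining ahead of acid, which has a mixed record across labs and would need checking against methanol alone, is unnecessary here.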